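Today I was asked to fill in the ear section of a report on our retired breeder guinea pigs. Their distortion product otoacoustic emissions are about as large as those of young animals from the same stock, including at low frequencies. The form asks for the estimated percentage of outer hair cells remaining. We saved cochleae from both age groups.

I can't infer a percentage from emissions. In old mice they can stay nearly youthful with half or more of the local outer hair cells gone, particularly toward the low-frequency apex. That evidence is from one strain, so guinea pigs need their own check. I'll label whole mounts with phalloidin and a hair cell marker, count from apex to base, and enter 100 × old density / mean young density for each place. Meanwhile, my entry will say that emissions were maintained at the levels tested and extensive loss remains possible.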